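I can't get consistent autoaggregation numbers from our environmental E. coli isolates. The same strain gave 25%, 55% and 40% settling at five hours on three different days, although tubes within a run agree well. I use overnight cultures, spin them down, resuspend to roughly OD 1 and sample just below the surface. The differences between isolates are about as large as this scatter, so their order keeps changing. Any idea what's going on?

My best bet is that your overnight cultures differ between days, since tubes within a run agree. Surface adhesins respond to growth phase, aeration and temperature, so fix the medium batch, volume, shaking and harvest time (say 18 hours).

Next is phase variation of antigen 43, which can make single colonies behave very differently. Inoculate straight from frozen stock or pool about ten colonies.

Handling matters too. Use one buffer batch, resuspend identically, adjust to OD 1.00 ± 0.05, normalise to each tube's starting reading and settle in an incubator.

To distinguish these, assay three separate colony cultures and three pooled cultures together. Scatter mainly among colonies suggests phase variation, while agreement throughout points to daily conditions. Then run all isolates side by side on three or four days, analysing with day as a block. If ranks still swap, report broad categories.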